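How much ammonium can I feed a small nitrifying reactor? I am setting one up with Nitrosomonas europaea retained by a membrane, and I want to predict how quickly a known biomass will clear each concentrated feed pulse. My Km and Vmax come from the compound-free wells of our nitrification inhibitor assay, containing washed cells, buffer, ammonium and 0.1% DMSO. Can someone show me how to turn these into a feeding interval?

Constants like these come from wells given solvent to match the inhibitor treatments, whereas your reactor will have none. Although cells grow normally in 0.1% DMSO, their apparent Km and Vmax can both read about 10% to a third low. N. europaea appears less sensitive than Nitrosospira multiformis, and published findings are uneven, so check your culture first.

With constant biomass and ample oxygen, the time to go from concentration S0 to S1 is [Km × ln(S0/S1) + S0 − S1]/Vmax. Express all concentrations as total ammonium and scale Vmax to your biomass per volume. For large pulses, Vmax dominates, so a value one third low overestimates the time by nearly half.

Get the inputs by dividing four independent washed cultures between DMSO-free medium and 0.1% DMSO. Run parallel curves to saturation at reactor pH and temperature, and fit each separately. Use the DMSO-free estimates for your interval. Keep the old constants only if, for both parameters, the 95% limits from the paired log ratios, exp(mean ± t × SD/√n), lie within the error your schedule can tolerate.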